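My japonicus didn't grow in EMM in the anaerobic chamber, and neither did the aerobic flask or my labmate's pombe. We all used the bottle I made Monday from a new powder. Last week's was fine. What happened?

Monday's bottle is almost certainly the problem, since it failed with two species, with and without oxygen. My best bet is that the new powder is a different formulation.

- It may lack glucose or nitrogen, as EMM is sold both ways. Compare the labels. You need 20 g/L glucose and 5 g/L ammonium chloride, and some bases also need vitamins and minerals.
- Something may have been missed or misweighed. Check the grams per litre for this product and, if the strains are auxotrophs, that their supplements went in, usually at 225 mg/L.
- The pH may be wrong or the lot faulty. EMM should be roughly pH 5.5 to 6.

If the label doesn't settle it, set up 5 mL tubes of Monday's medium with nothing added, glucose, ammonium chloride, both, and any required supplements. Inoculate with washed pombe, include old EMM or YES as a positive control, and shake at 30 °C for a day or so. Whichever addition restores growth is your answer.

If none does, remake it with fresh water and a clean bottle, and filter-sterilise it. Should that fail too, borrow a working lot and contact the supplier. Start fresh precultures now so you're ready to go, and don't reuse the starved cells.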